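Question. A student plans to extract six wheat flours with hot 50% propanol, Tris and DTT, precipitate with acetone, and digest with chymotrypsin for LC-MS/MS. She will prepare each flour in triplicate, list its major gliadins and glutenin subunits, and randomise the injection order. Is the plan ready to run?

Model answer. The preparation discards a residue and a supernatant. Such steps mislead when the target differs from the bulk material in a way that sends it into the waste.

That is a concern for wheat's salt-soluble amylase/trypsin inhibitors. This workflow can recover less of them than mild ammonium bicarbonate does, particularly 0.19, 0.53 and WASI, despite an excellent protein yield. The responsible step is unknown and laboratories disagree, so someone quantifying inhibitors should compare both extractions.

This student, however, is identifying the major gluten proteins. Hot aqueous alcohol with a reducing agent is their standard solvent, and losing inhibitors would remove nothing from her list. She should run the plan as written, treating all six flours alike.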